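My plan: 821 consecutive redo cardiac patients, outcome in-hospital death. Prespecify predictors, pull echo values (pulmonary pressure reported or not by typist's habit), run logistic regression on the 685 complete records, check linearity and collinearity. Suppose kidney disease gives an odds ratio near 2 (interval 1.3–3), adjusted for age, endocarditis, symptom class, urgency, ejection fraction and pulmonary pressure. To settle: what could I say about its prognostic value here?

Logistic regression was developed for cohorts with fully recorded predictors and a definite binary outcome. Applied to complete records alone, it relies on the retained patients having the same relation between predictors and death as the whole series. Here 136 of 821 records, about 17%, are lost, which could matter if pulmonary pressure were missing because dying emergency patients never had an echo.

The stated cause, however, is a typist's reporting habit, which has no evident connection with kidney disease or survival. To manufacture an odds ratio of 2, omission would have to depend strongly on both together, for example by selectively removing survivors with kidney disease. Clerical habit is very unlikely to do that. The expected cost is precision, with standard errors roughly 10% larger, and the interval already reflects this.

Kidney disease can therefore be reported as an independent prognostic factor in this redo population, associated with about twice the odds of in-hospital death after adjustment for the six listed variables. The data are compatible with anything from a 30% increase to a tripling of the odds. This is a prognostic association, so it does not establish that treating kidney disease would lower mortality.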